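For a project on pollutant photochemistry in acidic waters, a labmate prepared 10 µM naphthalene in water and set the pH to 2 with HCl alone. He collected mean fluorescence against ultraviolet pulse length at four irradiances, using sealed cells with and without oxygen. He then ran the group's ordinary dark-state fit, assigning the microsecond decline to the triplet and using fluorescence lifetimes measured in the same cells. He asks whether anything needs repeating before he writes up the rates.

The usual approach reads the microsecond decline as triplet build-up, and its weakness is that any simultaneous brightening makes the triplet look too small. That happens with tryptophan in unbuffered acid. Excitation apparently shifts the protonation of its carboxyl group, producing a rise over about 0.5–10 µs, and it takes around 40 mM HEPES or Tris to make that negligible.

This sample, however, is naphthalene. It has no group that gains or loses a proton near pH 2, in either the ground or the excited state. There is therefore no slow exchange between dim and bright protonation forms for a buffer to accelerate. HCl alone is a suitable way to set the pH, and nothing needs repeating on that account.

He should keep his fit. With triplet build-up rate b and decay rate kt, the relaxation rate is b + kt and the amplitude is b/(b + kt). After the routine checks that the amplitude grows with irradiance and with oxygen removal, he can write up the rates.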